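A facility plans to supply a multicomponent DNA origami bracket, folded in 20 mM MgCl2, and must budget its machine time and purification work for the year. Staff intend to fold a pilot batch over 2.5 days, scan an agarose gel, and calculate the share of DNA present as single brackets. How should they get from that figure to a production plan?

Start with what makes up a lane. Leaving aside free staples, the monomer share is roughly M/(M + U + A), where the terms are the signals from monomers, incompletely folded material, and multimers plus aggregates.

Folding builds M mainly within a narrow temperature interval. Extending a 1–4 hour anneal there into a 2.5-day ramp barely changes M but substantially raises A. The pilot would therefore build avoidable cleanup and days of machine time into the budget. This pattern is known qualitatively in a few designs, so the bracket needs its own figure.

It follows that staff should locate the interval first. Folding increases light scattering, so they can denature at 67 °C, cool by 1 °C per half hour, and pick the steps where scattering at 350 nm jumps. The pilot then gets 15 minutes at 67 °C, half an hour per selected degree, and rapid cooling to 4 °C.

Since A also scatters, purity must come from a gel, and shape from electron microscopy. Once both are satisfactory, budget from the short run.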